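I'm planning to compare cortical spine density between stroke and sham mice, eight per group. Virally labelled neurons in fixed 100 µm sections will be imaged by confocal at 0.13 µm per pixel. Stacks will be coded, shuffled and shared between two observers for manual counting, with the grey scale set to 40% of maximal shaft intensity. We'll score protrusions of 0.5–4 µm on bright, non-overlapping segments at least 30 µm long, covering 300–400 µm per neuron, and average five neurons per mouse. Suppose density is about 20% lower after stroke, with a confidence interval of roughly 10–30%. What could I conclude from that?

Let's ask what could produce a 20% gap if the spines were really unchanged. We have two observers, and they may well disagree about faint protrusions. Suppose one counts 10% fewer than the other. Because stacks are coded and shuffled, each should receive a similar mix of stroke and sham, so the difference largely cancels. Even a lopsided 60:40 allocation would create only about a 2% gap. To get 20%, we would need a large disagreement and almost complete separation of groups by observer, which is very unlikely here.

Next we should consider visibility. If stroke neurons were dimmer, we might miss more of their spines. But we choose bright segments and scale the display to each shaft, which removes much of that effect. Sampling at 0.13 µm is adequate for protrusions of 0.5 µm and longer. We will miss some that point along the optical axis, but in both groups. Swollen shafts or shrunken spines could hide more after stroke, although concealing an extra fifth would probably require changes in shape that we would notice in the stacks.

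Finally, we are sampling surviving, well-labelled neurons. That limits the population we can describe, but excluding badly damaged dendrites would more likely understate the loss than create it. Averaging five neurons per animal correctly leaves us with eight independent values per group.

So, with comparable cortical regions and dendritic compartments, we can conclude that stroke lowered spine density on the sampled neurons by about a fifth at this time point, with reductions of roughly 10–30% compatible with the data. We should report this as the density of visible 0.5–4 µm protrusions per length of dendrite. Fixed sections won't tell us whether elimination increased or formation decreased, or whether functional synapses fell by the same amount.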